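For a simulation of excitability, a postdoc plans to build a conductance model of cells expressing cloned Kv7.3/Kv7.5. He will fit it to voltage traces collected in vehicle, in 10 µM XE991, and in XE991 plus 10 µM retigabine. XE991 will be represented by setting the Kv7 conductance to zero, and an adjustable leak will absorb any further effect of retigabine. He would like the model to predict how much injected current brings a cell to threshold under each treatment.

The zero is the assumption to change. This dose of XE991 spares roughly half of the Kv7.3/Kv7.5 current, and at −20 mV retigabine boosts what remains to more than the drug-free level. A model with no Kv7 conductance would force that recovery into the leak, inventing a second drug action with the wrong voltage dependence and distorting the predicted thresholds. Deep block with little recovery describes Kv7.4, and cannot be borrowed for these channels.

He should not simply substitute one half, either, since the outcome is not the same in every lab. In a few of his own cells, he should measure Kv7 current in vehicle (Iv), after XE991 inhibition reaches a plateau (Ix), and after retigabine joins it (Ir), repeating this across the voltages the model will visit. The blocker condition should reproduce Ix/Iv. The combined condition should reproduce the recovery, (Ir − Ix)/(Iv − Ix), which must be free to exceed one.

He should fit the Kv7 conductance and gating to those recordings first, and leave the drug-dependent leak out of the initial model.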